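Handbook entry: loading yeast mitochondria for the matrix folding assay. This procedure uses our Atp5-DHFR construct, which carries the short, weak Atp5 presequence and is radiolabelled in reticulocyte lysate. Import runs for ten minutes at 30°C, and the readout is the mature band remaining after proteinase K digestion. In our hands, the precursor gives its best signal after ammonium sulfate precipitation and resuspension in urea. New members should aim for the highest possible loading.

1. Confirm the construct. Strong presequences such as Su9 and Oxa1 belong in untreated lysate, because denaturation probably removes targeting factors they recruit. Atp5 is weak and benefits from denaturation, so follow the usual preparation.
2. Precipitate the translation with ammonium sulfate, which collects the precursor for buffer exchange.
3. Dissolve the pellet in 8 M urea, so that folded DHFR cannot delay entry.
4. Dilute it directly into warm, energised mitochondria and mix at once, which gives the protein little time to refold or aggregate before import begins.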